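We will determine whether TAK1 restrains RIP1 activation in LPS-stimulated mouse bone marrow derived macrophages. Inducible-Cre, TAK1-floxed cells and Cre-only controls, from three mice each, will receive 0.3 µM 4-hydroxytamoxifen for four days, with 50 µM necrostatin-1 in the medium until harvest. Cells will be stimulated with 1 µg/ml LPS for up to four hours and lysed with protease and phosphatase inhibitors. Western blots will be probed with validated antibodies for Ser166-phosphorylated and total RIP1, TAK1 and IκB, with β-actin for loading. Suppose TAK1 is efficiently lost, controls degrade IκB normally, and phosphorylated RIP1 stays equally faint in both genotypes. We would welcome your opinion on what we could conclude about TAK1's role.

Necrostatin-1 remains in the medium until harvest, and it inhibits the very activity being measured. Ser166 is a RIP1 autophosphorylation site, so its signal depends on RIP1 kinase activity. At 50 µM, necrostatin-1 should largely suppress that signal in both genotypes throughout the LPS stimulation.

Equally faint bands are therefore expected whether or not TAK1 restrains RIP1, and the result would support no conclusion about that role. Efficient TAK1 loss confirms the deletion, and IκB degradation confirms that control cells responded to LPS, but neither shows that RIP1 was free to activate. IκB degradation does not require RIP1 kinase activity, and phosphatase inhibitors can only preserve phosphate that was already added.

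The inhibitor is presumably there to keep TAK1-deficient macrophages alive, so simply omitting it for four days could lose the cells of interest. I would keep it during deletion, wash it out thoroughly shortly before stimulation, and sample early and often, collecting detached cells and monitoring viability. Include unstimulated washout wells, since TAK1 loss may activate RIP1 without LPS, and parallel wells with continued inhibitor. Control macrophages given TNF, a Smac mimetic and zVAD, without necrostatin-1, would confirm that the blot detects activation. Acute TAK1 inhibition in control cells would offer a complementary test.

Greater Ser166 phosphorylation relative to total RIP1 in TAK1-deficient cells after washout, suppressed by continued necrostatin-1, would support the proposed restraint.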